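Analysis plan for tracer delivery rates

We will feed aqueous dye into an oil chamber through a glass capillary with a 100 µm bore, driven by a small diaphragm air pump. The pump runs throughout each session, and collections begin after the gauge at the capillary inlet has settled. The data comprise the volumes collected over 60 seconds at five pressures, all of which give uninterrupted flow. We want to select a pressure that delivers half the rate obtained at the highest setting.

The inlet pressure is already steady when each collection begins, so the ordinary steady-flow analysis applies. Difficulty arises when a pump is started for only milliseconds per shot. Pressure is then probably still rising toward the capillary threshold for much of the pulse, and a brief pulse at full drive can give smaller repeatable drops than a gentle one. Our collections include no such start-up, and we will simply lower the pressure.

We will divide each volume by 60 seconds to obtain the flow rate Q, and fit Q = a + bP, where P is inlet gauge pressure. The intercept allows for capillary and hydrostatic offsets. We will inspect residuals for curvature and compare the slope with the Poiseuille value, πr⁴/(8ηL), using bore radius r, viscosity η and capillary length L.

The operating pressure will be (Q* − a)/b, where Q* is half the highest measured rate. We will check that it lies within the tested range and confirm the rate with new collections.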